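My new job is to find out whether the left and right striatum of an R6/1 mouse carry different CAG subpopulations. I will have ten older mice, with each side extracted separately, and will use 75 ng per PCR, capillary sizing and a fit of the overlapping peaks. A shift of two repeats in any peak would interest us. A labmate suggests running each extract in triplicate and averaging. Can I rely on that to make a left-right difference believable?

Single reactions would certainly leave me exposed. Two PCRs from the same expanded R6/1 striatal extract give somewhat different peak positions and heights, even at 10,000 genomes. Both still show regularly spaced peaks, so both look convincing, and I could find apparent asymmetry without ever changing hemispheres.

Replication is a sensible response, but I have no assurance that it will be sufficient, and three is only an opening guess. Averaging should tighten a peak that I can recognize in every reaction. It may do little if I can't tell which peak corresponds to which.

First, then, I'll run eight independent PCRs from one extract at 75 ng, and size and fit them all the same way. Reinjecting one product would leave out the amplification. I'll note which peaks recur and calculate the standard deviations of their positions and heights.

If they recur with scatter well below two repeats, and well below any height difference I'd report, one PCR per side with spot checks is enough.

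If not, I'll try at least three to five PCRs per side, each with its own capillary run and fit, or (s/d)² if that is more. Here s is the standard deviation from my check and d is the standard error I need. A d of 0.4 repeats per side gives about 0.6 for the difference. Supposing s were one repeat, I'd need 6.25 reactions, rounded up to seven, and triplicates would fall short.

Next I'll match peaks across reactions and list each one's mean position and height, their standard deviations, and how many reactions showed it. Inconsistent peaks get flagged. If matching proves hopeless, I'll report only mean expansion for each side, pooled across mice.

Going up to 250 ng is workable and keeps the regular spacing, but I can't count on it to steady the peaks. I'll stay at 75 ng and let the eight reactions set the replicate count.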